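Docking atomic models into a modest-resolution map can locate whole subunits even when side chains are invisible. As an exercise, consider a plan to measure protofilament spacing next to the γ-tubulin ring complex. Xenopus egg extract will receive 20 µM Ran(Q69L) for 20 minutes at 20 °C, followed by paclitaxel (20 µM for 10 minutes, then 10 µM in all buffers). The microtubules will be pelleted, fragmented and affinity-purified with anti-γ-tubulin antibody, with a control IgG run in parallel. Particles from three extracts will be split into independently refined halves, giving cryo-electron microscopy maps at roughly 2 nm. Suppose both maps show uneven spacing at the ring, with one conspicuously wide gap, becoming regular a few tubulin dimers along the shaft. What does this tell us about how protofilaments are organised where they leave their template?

The protofilaments leave the ring in an incompletely closed arrangement and settle into a regular lattice over the next few dimers. The ring therefore need not be a perfect geometric match to the microtubule it caps.

Neighbouring protofilaments normally lie about 5 nm apart, and tubulin monomers are about 4 nm across. A 2 nm map can locate them well enough to reveal a conspicuous gap, and its appearance in both independently refined halves makes noise an unlikely explanation. The wide gap implies that the protofilaments on either side lack normal lateral contacts at that level. Regular spacing farther along indicates that tubulin is flexible enough for those contacts to form and absorb the mismatch.

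Paclitaxel can subtly alter the lattice, but it was added after 20 minutes of nucleation and growth, and its effects on tubulin spacing are far smaller than such a gap. The adjoining shaft also received the same drug and handling, yet is regular. The unevenness is thus a local property of the junction between the ring and the microtubule.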